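Titrating an inhibitor is meant to identify the enzyme behind a response. With sphingosine kinase 1, however, selective doses may do nothing in cultured cells, possibly because serum delivers the enzyme's lipid product. The informative next step is to repeat the titration in lipid-depleted serum, since manipulating one source reveals little while another keeps flowing.

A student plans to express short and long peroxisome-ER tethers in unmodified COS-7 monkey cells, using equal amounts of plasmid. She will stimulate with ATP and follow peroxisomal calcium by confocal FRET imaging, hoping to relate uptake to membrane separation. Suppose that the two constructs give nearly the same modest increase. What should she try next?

Her experiment also has a second source. Where serum offers ready-made lipid, the cell's ACBD5 protein offers ready-made contacts, which may flatten the comparison and suggest that separation is unimportant. In HeLa cells, tethers that both enhance uptake can part company once ACBD5 is depleted. Whether COS-7 cells behave likewise needs testing.

Because this source is inside the cell, changing the medium will not remove it. She should give ACBD5 or control siRNA about three days before imaging, verify depletion, and test both tethers and a non-bridging control in each background. Masking should appear as a wider difference after knockdown.

Even then, equal expression would not establish a spacing effect, since linkers can influence targeting and organelle position. She should match peroxisomal tether signal and distance from the nucleus before comparing rescue.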